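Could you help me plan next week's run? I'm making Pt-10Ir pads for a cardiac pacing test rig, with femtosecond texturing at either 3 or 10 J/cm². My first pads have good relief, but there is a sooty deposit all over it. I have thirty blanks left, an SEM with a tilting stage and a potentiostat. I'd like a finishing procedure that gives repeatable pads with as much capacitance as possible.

Arrange access to a CO₂-snow nozzle before you start, and keep the pads out of the ultrasonic cleaner. Your 10 J/cm² texture could shed 5–10 µm fragments within a minute of ethanol sonication, sacrificing capacitance and charge storage while still appearing complete. Expect snow to leave a comparably stable surface with smaller losses, up to 2–4 µm per piece when applied after lasing.

On the first day, fix a blank to the stage and direct the jet at the laser spot, about 30° above the stage plane. Texture a segment, photograph recognizable sites at roughly 1,000×, 5,000× and 20,000×, spray, and find those sites again. Size any missing features. Adjust distance and time until the deposit clears with the least damage. This matters because a final image alone cannot show what you lost.

Next, make at least three pads per condition, with an uncleaned set at each fluence. At 3 J/cm², spray after each segment. At 10 J/cm², make one set that way and another with the jet running during lasing, which may give higher values. Expect one-sided smoothing and around a sixth less fluence, and meter the beam through the jet. Judge that set's texture against separate pads.

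Then image everything, run 45 voltammetry cycles in phosphate-buffered saline (−0.6 to 0.8 V against Ag/AgCl, 50 mV/s), and image again. For the shallower pads, derive heights from views at 0° and 15°. You want much smaller changes in root-mean-square height and Sdr, the true-to-projected area ratio minus one, than the controls show. For the deep pads, reconstruction is unreliable, so inspect the pictures side by side, allowing for gray salt residue.

Finally, choose among stable pads using area-normalized Randles capacitance and single-cycle ∫|I|dt divided by geometric area. Impedance at 1 kHz will tell you little. The evidence behind this plan is small and covers only brief saline exposure, so let your own replicates decide.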